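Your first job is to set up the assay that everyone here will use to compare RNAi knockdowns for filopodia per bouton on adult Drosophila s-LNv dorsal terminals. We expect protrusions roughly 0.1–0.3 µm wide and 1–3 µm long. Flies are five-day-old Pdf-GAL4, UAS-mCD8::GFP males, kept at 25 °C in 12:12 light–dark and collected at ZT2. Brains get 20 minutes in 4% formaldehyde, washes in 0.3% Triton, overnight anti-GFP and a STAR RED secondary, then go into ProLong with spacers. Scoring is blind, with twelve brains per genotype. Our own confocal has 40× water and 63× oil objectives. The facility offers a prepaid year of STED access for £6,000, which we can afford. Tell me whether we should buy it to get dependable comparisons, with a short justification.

Your protrusions are mostly narrower than the confocal's resolution, typically about 0.25 to 0.3 µm in the far red with a 63× oil objective. But counting them requires detection, not a measurement of width, and a bright process 1 to 3 µm long will show clearly as a slightly broadened line. STED would help separate tightly packed filopodia, and we will miss some that point along the optical axis. Nothing you describe suggests that crowding dominates, though, and STED brings more bleaching and loses performance with depth.

So I am more interested in what happens to a filopodium before it reaches either microscope. Matched age, sex and collection time control the daily remodeling of these terminals. Then we dissect the brain and put it in formaldehyde, which fixes relatively slowly and stabilizes membranes poorly. Thin, dynamic protrusions could retract, bead or break at that point. Triton then extracts lipid from structures whose only label is a membrane protein. This is a standard protocol for arbors and boutons, and it may be adequate here, but that does not establish that it preserves filopodia. It matters particularly for your screen, because a knockdown affecting actin could change how well they survive processing and so mimic a change in number. Blind scoring and twelve brains would not remove that bias, and STED cannot recover a structure that has gone.

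The remaining steps worry me less. Overnight anti-GFP should reach these fairly superficial terminals and gives useful amplification, spacers prevent crushing, and modest shrinkage in ProLong should affect lengths more than counts per bouton.

I would not buy the STED year, and I am fairly confident that our 63× oil objective will support dependable comparisons. Before everyone adopts the assay, I would image native GFP in a few freshly dissected live brains with the 40× water objective, then process them and reimage the same terminals with that objective. If the protrusions persist, we keep the protocol, and if they disappear, we correct the fixation before comparing any knockdowns.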